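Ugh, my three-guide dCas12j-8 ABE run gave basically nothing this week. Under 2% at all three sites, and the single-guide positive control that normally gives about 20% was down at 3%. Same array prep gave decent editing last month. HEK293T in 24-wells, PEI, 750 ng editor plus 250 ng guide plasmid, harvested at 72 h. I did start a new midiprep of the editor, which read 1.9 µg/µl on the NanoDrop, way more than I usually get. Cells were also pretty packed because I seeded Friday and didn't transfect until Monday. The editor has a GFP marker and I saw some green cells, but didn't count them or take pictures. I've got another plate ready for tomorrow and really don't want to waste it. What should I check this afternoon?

My best bet is poor transfection, since your positive control dropped too. The new midiprep is the main suspect, because RNA carryover inflates NanoDrop readings and leaves you adding too little editor. Packed cells also take up PEI poorly, so you may have had both problems.

1. Measure the new prep with a dsDNA dye assay such as Qubit, diluting it into range. If it reads well below 1.9 µg/µl, dose by the dye value. A good 260/280 won't exclude RNA.
2. Run a nominal 200 ng, uncut and digested, beside the old prep if any remains. Faint bands with a low smear suggest RNA. Wrong fragments or heavy contamination mean you need another prep.
3. Look at tomorrow's plate. You want 60–80% confluence at transfection, so reseed today at roughly 120,000–150,000 cells per well if it will overshoot.

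Tomorrow, use old or borrowed working editor for the array if you can. Include the positive control with each prep, plus a well of a trusted GFP plasmid.

Photograph them at 24 hours, expecting over half the cells to be green in the GFP well. If only the new prep looks poor, remake it. If everything is dim, try fresh PEI or Lipofectamine on a few wells held in reserve. If everything is bright and the concentration checked out, crowding was probably responsible.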